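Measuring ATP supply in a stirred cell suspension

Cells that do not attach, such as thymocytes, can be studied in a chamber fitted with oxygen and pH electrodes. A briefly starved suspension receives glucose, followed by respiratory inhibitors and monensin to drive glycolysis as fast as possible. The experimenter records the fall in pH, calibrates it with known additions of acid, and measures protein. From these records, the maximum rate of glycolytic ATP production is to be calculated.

The calculation requires matched runs without sugar. Cells treated with these drugs can show acidification even then, and neither a cell-free blank nor the respiratory correction removes it.

Run separate aliquots with only glutamine and only pyruvate, keeping starvation, additions and timing identical. For every run, subtract cell-free drift from the final slope and divide by that medium's pH change per amount of added acid. Respiratory acid is zero after full inhibition. Convert at one ATP per proton and normalize to protein.

Report the glucose capacity G, each apparent sugar-free capacity B, and B/G. A ratio near one sixth is a reasonable planning figure, although it rests on limited evidence. Calculate total capacity and any flexibility index using both G and G − B within each preparation, and rely on conclusions that hold both ways. Never apply B to rates before the drugs.

Subtraction is only a sensitivity estimate, because it assumes an equal background with glucose. To check it, measure lactate alongside acid in glucose and glutamine runs. An acid excess near B with glucose supports subtraction.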